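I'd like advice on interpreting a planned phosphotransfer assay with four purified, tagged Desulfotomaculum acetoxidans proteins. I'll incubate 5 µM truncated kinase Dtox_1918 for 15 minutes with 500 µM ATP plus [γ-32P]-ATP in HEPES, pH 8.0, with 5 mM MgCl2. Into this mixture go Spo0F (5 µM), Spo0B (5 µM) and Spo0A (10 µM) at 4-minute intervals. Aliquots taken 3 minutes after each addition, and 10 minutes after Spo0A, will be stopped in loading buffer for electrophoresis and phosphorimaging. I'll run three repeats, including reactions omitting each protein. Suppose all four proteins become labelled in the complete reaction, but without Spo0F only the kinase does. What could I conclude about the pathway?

You could conclude that Dtox_1918 autophosphorylates and feeds a Spo0F-dependent phosphorelay in vitro. It passes phosphate to Spo0F and does not detectably phosphorylate Spo0B or Spo0A directly under these conditions. That fits the Bacillus-type sequence of kinase to Spo0F to Spo0B to Spo0A.

The reaction without Spo0F carries the argument. It contains labelled kinase, ATP, Spo0B and Spo0A, yet the label stays on the kinase, so neither downstream protein is using the kinase or ATP as an effective donor. Their labelling in the complete reaction shows that both are competent acceptors.

Could the missing bands simply mean that the kinase was poorly labelled at 15 minutes, or had run down during the additions? That would require the donor to be lacking, but its band is present in the very reaction where transfer fails. ATP also remains in the mixture, starting at a hundredfold excess over the kinase, so it can keep rephosphorylating. Complete labelling is unnecessary, and the same schedule supplies enough phosphate to label all three partners when Spo0F is included. Timing therefore does not explain the difference.

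Your other omissions will establish the remaining order. Without Spo0B, the relay predicts label on the kinase and Spo0F but none on Spo0A, which would show that Spo0B is the required intermediate. Without Spo0A, the other three should still label, and without the kinase, none should. The sequential aliquots should agree, with each new band appearing after its protein is added. Spo0F may fade as phosphate moves onward, which is normal for an intermediate.

With those outcomes across three repeats, you can state that these four D. acetoxidans proteins reconstitute a phosphorelay to Spo0A. The claim is biochemical, and showing that this kinase controls sporulation in the organism would be a separate experiment in cells.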